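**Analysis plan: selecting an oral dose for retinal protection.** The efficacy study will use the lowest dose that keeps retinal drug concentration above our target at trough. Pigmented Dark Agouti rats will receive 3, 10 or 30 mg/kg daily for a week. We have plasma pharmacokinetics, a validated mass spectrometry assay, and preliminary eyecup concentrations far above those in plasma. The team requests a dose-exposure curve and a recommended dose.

**Main risk.** The eyecup signal may largely represent melanin-bound drug in the retinal pigment epithelium (RPE)-choroid. Fresh dissection leaves some on the retina, giving apparent concentration = true concentration × [1 + f(R − 1)], for contaminating mass fraction f and RPE-choroid/retina ratio R. With f = 0.02 and R = 150, we would overstate exposure fourfold and choose too low a dose. Eyes will therefore be lightly fixed before separation.

**Preparation.** We will select an extractant by pellet recovery after incubating 1 µM compound with 1 mg/mL melanin for two hours and centrifuging. Candidates will include ethanol:water (4:1) containing 100 mM ammonium hydroxide.

**Collection.** Fluids will be taken in situ directly after euthanasia and frozen. A 30G syringe will collect about 10 µL of aqueous. A pulled, broken-tipped capillary will collect about 6 µL of vitreous through a 20G puncture 2 mm behind the limbus. Each excised, trimmed globe will then spend 90 minutes at room temperature in 2 mL of 10% neutral buffered formalin, timed individually to avoid soft or brittle tissue.

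**Separation.** Blotted eyes will be opened at the limbus, emptied of anterior tissues and lens, quartered, and cleared of vitreous. Retina will be released at the ora serrata and optic nerve and picked clean, with heavily contaminated fragments rejected. RPE-choroid will be stripped from sclera without ciliary remnants. All samples will be weighed.

**Validation.** Histology will establish purity because absorbance is too insensitive. Support for good drug retention is sparse, so satellite animals will supply one fixed and one fresh posterior wall. We will calculate 100 × fixed/fresh concentration and judge it against between-eye variation in the fluids. Layer-specific loss and redistribution will remain unresolved. Any albino group will need separate validation, as its readings may fall by a third to a half.

**Decision.** We will average eyes within animals, regress log retinal trough concentration on log dose, and recommend the lowest dose meeting the target.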